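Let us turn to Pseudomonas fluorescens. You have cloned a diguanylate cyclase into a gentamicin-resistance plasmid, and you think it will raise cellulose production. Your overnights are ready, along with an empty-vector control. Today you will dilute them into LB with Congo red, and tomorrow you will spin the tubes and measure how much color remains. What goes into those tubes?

Habit says to add gentamicin, but leave it out. It can precipitate Congo red, and that dye lands in the pellet just as cellulose-bound dye does. Your spectrophotometer cannot tell them apart. Would adding it to the blank help? Not reliably, because you still lose soluble dye, and cells may change the loss.

So keep selection overnight, resuspend the cells in plain LB, and run every culture and control without gentamicin. The effect has been described only qualitatively, but you can look for it by incubating and spinning sterile dye medium with and without the drug.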